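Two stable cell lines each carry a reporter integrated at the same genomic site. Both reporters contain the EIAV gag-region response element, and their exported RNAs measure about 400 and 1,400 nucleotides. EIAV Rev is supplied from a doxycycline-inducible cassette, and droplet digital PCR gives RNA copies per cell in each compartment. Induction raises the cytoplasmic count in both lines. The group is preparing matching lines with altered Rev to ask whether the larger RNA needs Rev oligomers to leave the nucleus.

A droplet count records that an RNA reached the cytoplasm, but carries no information about why another did not. A missing copy could mean that Rev was absent from the nucleus, or that it arrived and could not oligomerize. To infer the second, you must limit the first.

L95D alone causes both failures. Its counts should approach background even for an RNA that tolerates weak oligomerization, so it exaggerates the requirement however precise the instrument is. This dictates the design.

First, build the lines with E109K, whose localization is normal, or with L95D joined at its C-terminus to an SV40 nuclear localization signal. E109K makes a loss easier to attribute but preserves some self-association. It must be lysine, since alanine, aspartate or histidine there leaves activity intact. The L95D fusion is the stricter test of dispensability, although it regains only part of its nuclear localization.

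Second, establish those premises in your cells by staining for Rev and co-immunoprecipitating two differently tagged copies.

Third, induce across a range of doses and count cytoplasmic, nuclear and total copies. You need all three because retained RNA probably decays, which can make compartment ratios look deceptively healthy.

Fourth, at comparable Rev levels, subtract each reporter's no-Rev cytoplasmic count from its mutant and wild-type counts. Divide the corrected mutant value by the corrected wild-type value to obtain the fraction of activity retained.

Fifth, compare those fractions. A general weakness should affect both RNAs, so an active short reporter beside a clearly impaired larger one supports dependence. If both collapse, suspect the protein. If neither falls, check that the mutant impairs a known dependent transcript. Even then, preserved export does not prove that Rev works as a monomer.

Finally, confine the answer to the RNA measured. Dependence generally grows with length, but can appear around one kilobase with the gag-region element while env-region transcripts of twice that size remain tolerant. These expectations rest on two mutants, mostly overexpressed, so watch your lowest induction levels closely.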